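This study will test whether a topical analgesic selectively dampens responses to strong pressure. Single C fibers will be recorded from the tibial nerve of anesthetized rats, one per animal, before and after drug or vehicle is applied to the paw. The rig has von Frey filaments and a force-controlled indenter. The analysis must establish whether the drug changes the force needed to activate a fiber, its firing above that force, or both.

**Primary measure.** Threshold will be the measured force at the first evoked spike during a continuous, feedback-controlled ramp at the most sensitive spot. Pilots will start at 0 to 100 mN over 10 seconds, after which range, rate and tip will be fixed. Silent fibers will be retained as above the maximum.

**Rationale.** Pairing does not remove filament rounding. With roughly twofold spacing, a fiber can respond to the same filament before and after a substantial rise, making lost spikes look like a pure gain effect.

**Decision rule.** We will compare after-to-before threshold ratios between drug and vehicle. Selectivity requires reduced firing during separate 10-second steps and a 95% confidence interval for the relative threshold ratio lying within our chosen margin of 0.8 to 1.25. An interval straddling either boundary leaves selectivity unresolved.

**Checks.** We will compare the proportions responding to the weakest steps and plot firing against force minus individual threshold. Because the ramp's advantage rests on indirect evidence, each fiber will also receive filaments, with those values analyzed separately.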